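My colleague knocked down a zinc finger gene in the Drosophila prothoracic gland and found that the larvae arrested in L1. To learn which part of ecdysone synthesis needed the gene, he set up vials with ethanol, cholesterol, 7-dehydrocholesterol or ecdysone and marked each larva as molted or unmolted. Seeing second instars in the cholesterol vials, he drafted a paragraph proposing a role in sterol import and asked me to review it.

The import claim does not follow from this scoring. When many biosynthetic enzymes are reduced, added cholesterol or 7-dehydrocholesterol can still drive most larvae into L2 through the activity that remains. His "molted" column pools such animals with fully rescued ones, and no significance test against ethanol can undo that.

I asked him to repeat the feeding at 25°C, adding 5β-ketodiol and 5β-ketotriol, and to record L1, L2, L3 and body size on day 5. Using L3 fractions, he should calculate (precursor − ethanol)/(ecdysone − ethanol), judging differences against replicate variation because no cutoff is validated.

His proposal predicts that cholesterol will score near one and let development finish. An npc1a knockdown given 40 µg of cholesterol per ml of food would show him what that looks like. If rescue instead becomes complete abruptly at a later compound, the last limiting step lies just before it. If rescue improves by degrees, his protein may regulate several enzymes. Unequal dose or stability could also produce that slope, so he would need ring gland transcript measurements to support it.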